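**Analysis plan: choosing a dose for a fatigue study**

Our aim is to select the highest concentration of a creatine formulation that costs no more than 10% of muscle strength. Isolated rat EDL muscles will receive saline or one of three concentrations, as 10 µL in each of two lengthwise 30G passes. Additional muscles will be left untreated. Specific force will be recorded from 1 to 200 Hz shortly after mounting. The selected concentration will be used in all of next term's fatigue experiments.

Applying the 10% limit against untreated muscles could reject every dose. Despite the needle's small cross-section, two passes alone should lower maximal force by around 30%, with no detectable contribution from the saline.

We will therefore divide each dose group's mean maximal specific force by the saline group's, using 100–200 Hz contractions, where the damage shows. The highest concentration with a ratio of at least 0.90 will advance. Passes and timing will be identical. Since the 30% estimate is provisional, we will add needle-only muscles to measure the puncture cost ourselves.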